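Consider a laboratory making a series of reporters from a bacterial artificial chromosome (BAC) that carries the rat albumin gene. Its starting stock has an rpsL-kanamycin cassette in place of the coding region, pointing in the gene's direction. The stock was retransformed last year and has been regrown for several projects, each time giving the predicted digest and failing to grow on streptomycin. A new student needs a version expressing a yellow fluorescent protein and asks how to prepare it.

The direction of a temporary cassette becomes a concern when it prevents recovery of an intermediate that bacteria can maintain. This happens at human transthyretin, where the cassette should oppose the gene. Since the evidence extends no further than that locus, both orientations are worth constructing wherever stability is still unknown.

Here stability is already established. The albumin intermediate has been retransformed and retains both its restriction pattern and its streptomycin sensitivity through repeated growth. These are exactly the criteria by which an orientation would be chosen, so making a reversed version would add work without benefit.

The student should use the existing stock and perform the standard exchange. The fluorescent protein sequence is amplified with 50-base arms matching the DNA on either side of the cassette, arranged so that it reads in the albumin direction. Recombineering functions are supplied, the fragment is electroporated, and recombinants are selected on streptomycin with the backbone antibiotic. PCR-positive candidates are retransformed to remove remaining intermediate, checked by digestion, and sequenced across the insert and both junctions.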